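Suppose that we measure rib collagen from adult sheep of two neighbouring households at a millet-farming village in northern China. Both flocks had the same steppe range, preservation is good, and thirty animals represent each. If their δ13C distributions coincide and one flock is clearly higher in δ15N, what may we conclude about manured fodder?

A single value is standing in for a practice, and such values mislead when groups also differ in something else that raises them. Here that could be C4 intake. Wild C4 herbs can exceed neighbouring C3 herbs in δ15N by about 2.3‰, although reports are mixed and flocks with unequal intakes call for a local check.

These flocks, however, match in δ13C and share a range. The natural contribution is the offset multiplied by the difference in C4 intake, and that difference is zero.

Compare the δ15N means directly, and give the difference with its confidence interval. Report manured fodder as a candidate explanation, alongside the usual alternatives of dung-enriched grazing and physiology.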